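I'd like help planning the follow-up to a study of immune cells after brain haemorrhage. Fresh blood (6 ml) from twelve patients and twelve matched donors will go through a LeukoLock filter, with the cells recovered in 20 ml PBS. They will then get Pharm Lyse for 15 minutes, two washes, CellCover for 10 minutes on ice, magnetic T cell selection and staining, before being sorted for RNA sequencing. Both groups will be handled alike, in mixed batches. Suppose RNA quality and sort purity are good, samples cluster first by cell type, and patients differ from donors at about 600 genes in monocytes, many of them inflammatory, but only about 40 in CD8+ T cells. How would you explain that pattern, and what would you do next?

Monocytes respond quickly to handling, so I would first ask whether capture on the filter and flushing could have produced the inflammatory signature. Some stress transcripts, such as FOS and JUN, may rise before the cells are stabilised. However, patients and donors go through the same steps in mixed batches, so that shared response largely drops out of the comparison. To create 600 differences, handling would have to affect patient cells very differently, which would itself imply that they arrived in a different state. Good RNA and clustering by cell type also argue against gross damage, so I would take the contrast at face value.

The pattern makes biological sense. Brain haemorrhage releases damage signals and provokes cytokine, catecholamine and cortisol responses. Monocytes respond broadly to these, and the marrow releases fresh cells that change the circulating mixture. CD8+ T cells depend more on antigen recognition, and a response in a few clones would be diluted in bulk RNA. Forty genes therefore indicates a smaller detectable response, provided that sequencing depth and variation between people are comparable in the two cell types.

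For the follow-up, identify the leading monocyte pathways and relate them to haematoma volume, time since onset and outcome, treating these correlations as exploratory with twelve patients. Then recruit an independent cohort, sampled at roughly days 1, 3 and 7, recording infection, surgery and medication. Use flow cytometry or single-cell sequencing to separate shifts in monocyte subsets from changes within them, and confirm the main findings with protein measurements and cytokine release after stimulation. Patients with another acute injury would show how much is specific to haemorrhage.

The best explanation is a systemic innate response that affects circulating monocytes much more than CD8+ T cells, and the next step is to validate that monocyte programme and follow it over time.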